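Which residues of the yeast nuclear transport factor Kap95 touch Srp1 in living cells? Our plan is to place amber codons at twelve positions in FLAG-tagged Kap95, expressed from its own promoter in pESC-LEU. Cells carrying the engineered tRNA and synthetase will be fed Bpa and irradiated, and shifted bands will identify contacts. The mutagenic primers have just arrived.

The backbone matters here: pESC-LEU carries a leucine tRNA gene starting 463 nucleotides before the LEU2 start codon. Band intensity scales with Bpa-containing Kap95 multiplied by its chance of capturing Srp1. This gene reportedly reduces incorporation greatly, so a true contact could give no visible shift. Therefore, before mutagenesis, confirm that the gene's HpaI and SfoI sites are unique, delete the segment between them, and religate. Verify the junction and growth without leucine. The evidence is qualitative, but comparing one mutant on both backbones will measure the effect.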